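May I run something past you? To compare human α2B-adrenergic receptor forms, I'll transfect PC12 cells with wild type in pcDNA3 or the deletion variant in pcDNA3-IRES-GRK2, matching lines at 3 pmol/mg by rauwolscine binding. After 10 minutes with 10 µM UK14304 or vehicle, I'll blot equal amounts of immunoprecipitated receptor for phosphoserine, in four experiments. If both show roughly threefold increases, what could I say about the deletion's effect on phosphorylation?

Consider what each receptor meets when UK14304 arrives. Within seconds it becomes active and available to receptor kinases. The wild type encounters only the GRK2 that PC12 cells normally make. The variant encounters that supply plus GRK2 translated from its own transcript through the IRES. Matching rauwolscine binding equalizes receptor number, but leaves this difference in kinase intact.

Over the next ten minutes, phosphate accumulates according to the balance of kinase and phosphatase activity. A poorer substrate supplied with more kinase can reach the same level as a good one, especially near a plateau. A roughly twofold defect might need only a few times more GRK2 to conceal it, which is quite plausible from this vector. The concern is particularly relevant because the common deletion shortens an acidic stretch in the third intracellular loop that favours GRK phosphorylation. Dividing by vehicle does not cancel the difference, since GRK2 acts mainly on activated receptor.

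Transfection might also shift the cells' own GRK2 expression, but there is little reason to expect a large, variant-specific change at matched receptor density. It should be minor beside the kinase deliberately encoded by the plasmid.

You could say that the variant undergoes agonist-induced serine phosphorylation when GRK2 is coexpressed, but you could not conclude that the deletion has no effect. A defect masked by extra kinase is the likelier reading. Put both receptors in plain pcDNA3, ideally also testing both with IRES-GRK2, and confirm comparable GRK2 by blot. With endogenous kinase alone, I would expect a smaller increase for the variant.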